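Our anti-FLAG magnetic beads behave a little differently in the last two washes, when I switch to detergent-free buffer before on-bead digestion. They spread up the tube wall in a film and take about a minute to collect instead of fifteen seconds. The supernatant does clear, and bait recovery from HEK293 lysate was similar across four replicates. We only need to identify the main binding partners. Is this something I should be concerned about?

No, this is normal. Detergent keeps magnetic beads from sticking to plastic, so without it they often form a film and collect more slowly. With a clear supernatant and consistent bait recovery, you can carry on with the digestion.

Give them a minute or two on the magnet and pipette from the opposite wall. A brief, gentle spin beforehand brings down stragglers, and protein low-binding tubes often reduce the film. Keep those final washes detergent-free, since Triton, NP-40 and Tween interfere with the MS.

When you add digestion buffer, run it down the wall to recover the film before it dries, then shake enough to keep the beads suspended. If you don't already, transfer them to a fresh tube during the last detergent wash to leave behind proteins stuck to the plastic.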